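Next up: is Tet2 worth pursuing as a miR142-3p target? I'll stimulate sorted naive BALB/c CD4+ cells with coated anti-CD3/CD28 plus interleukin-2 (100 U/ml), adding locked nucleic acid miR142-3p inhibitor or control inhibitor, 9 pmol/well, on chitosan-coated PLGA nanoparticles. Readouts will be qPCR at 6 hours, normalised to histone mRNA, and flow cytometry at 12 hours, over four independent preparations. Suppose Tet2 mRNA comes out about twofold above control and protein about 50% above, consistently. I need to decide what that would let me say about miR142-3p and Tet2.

Your qPCR measures Tet2 transcript relative to histone transcript, so halving the denominator would give the same result as doubling Tet2. Many histone mRNAs track S phase, which would matter in cycling cultures. At six hours, though, naive T cells in both arms are still well short of their first S phase, so a twofold cell-cycle difference is unlikely. The protein measurement also owes nothing to that normaliser. Flow signal can rise as activated cells enlarge, but a 50% rise from size alone should be obvious in the scatter data you will already have.

If miR142-3p had no influence on Tet2, could the treatment still raise it? Chitosan, PLGA and the locked nucleic acid chemistry can all affect cells, but both arms receive them, so you would expect similar Tet2 levels in each. That leaves an effect peculiar to the inhibitor's sequence. This is possible, but accidental binding would have to raise this particular gene about twofold within six hours. Blocking the intended miRNA, which is abundant in T cells, is the much simpler explanation, and an early, modest rise in message and protein is just what relief of miRNA repression should look like.

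Neither readout reports binding to the Tet2 transcript, however. Derepressing another target that promotes Tet2 transcription could give the same pattern. The early timing favours a short route, but six hours leaves room for an intermediate.

So yes, that result would make Tet2 worth pursuing. You could say that inhibiting miR142-3p raises Tet2 mRNA and protein in newly activated CD4+ cells, supporting the view that the endogenous miRNA restrains Tet2. Call it a candidate direct target. To establish directness, test whether a Tet2 3′ UTR reporter responds to the miRNA and loses that response when the predicted seed sites are mutated.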